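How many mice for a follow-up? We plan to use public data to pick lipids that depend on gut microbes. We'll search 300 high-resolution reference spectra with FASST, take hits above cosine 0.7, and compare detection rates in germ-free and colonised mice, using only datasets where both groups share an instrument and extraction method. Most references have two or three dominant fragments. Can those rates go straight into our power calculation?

Best answer. People will warn you about differences between laboratories, but your groups share instruments and extraction within each dataset, so you can compare like with like.

I'd look further upstream, where a quick screening score becomes a recorded detection. A screen that gains speed by comparing stripped-down data probably misses the features that would rule a candidate out. Things with a few prominent traits in common then become hard to distinguish.

FASST scores simplified spectra, and your references offer few prominent fragments. With lipids like these, as many as nine hits in ten can fail the same cutoff on raw data, although you must measure your own loss. Inflated detection rates could make a microbial lipid seem common in germ-free mice. You would then drop it, or size the experiment around the wrong difference.

The reported cosine only earns a hit a place on the shortlist. Rescore all of them before calculating any rate, because browsing mirror plots cannot remove errors in such numbers. Retrieve each original through its universal spectrum identifier, and set aside those you can't get. Pair unfiltered peaks one-to-one within 0.02 Da and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are consistently scaled intensities, using paired peaks above the line and all peaks below. Keep scores over 0.7 with at least three matched ions, reviewing two-ion cases manually. Then attach the colonisation labels and base your power calculation on the rates that remain.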